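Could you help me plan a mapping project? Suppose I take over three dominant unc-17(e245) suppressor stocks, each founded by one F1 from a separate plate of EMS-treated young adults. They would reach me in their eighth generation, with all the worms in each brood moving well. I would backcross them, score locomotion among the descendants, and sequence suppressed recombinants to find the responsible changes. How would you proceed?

Keep all three stocks and start the backcrosses. Treating adults causes trouble at the point where F1 candidates are first picked, because most fertile ones then fail to hand suppression to their progeny. Yours would have bred true for eight generations, so their mutations are plainly in the germline. Repeating the selection with larval parents would do nothing to improve these alleles.

Freeze a sample of each stock on arrival. Cross each to the unmutagenized background, arranging the crosses so that the animals you score are homozygous for e245. A selfed heterozygote for an unlinked dominant suppressor should then give about three-quarters good movers. Single several of them and choose those whose entire broods move well, since movement alone will not distinguish heterozygotes from homozygotes. Repeat for a few rounds to remove unrelated EMS changes, saving several separately derived homozygous recombinants from each stock.

Because the founders came from different plates, handle them as three independent isolates. Sequence their recombinants alongside the starting strain, inspect unc-17 itself, and follow up the new variants that consistently stay with suppression.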